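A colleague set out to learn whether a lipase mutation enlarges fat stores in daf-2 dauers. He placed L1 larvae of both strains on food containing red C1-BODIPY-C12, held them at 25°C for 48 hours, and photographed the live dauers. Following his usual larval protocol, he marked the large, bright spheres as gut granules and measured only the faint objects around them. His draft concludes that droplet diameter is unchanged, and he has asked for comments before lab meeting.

The conclusion needs to wait, because the analysis probably excluded most of the droplets. His protocol suits late non-dauer larvae, where gut granules outshine droplets. In newly formed daf-2 dauers, the bright, round structures are themselves predominantly lipid droplets. Fat stockpiling before dauer may explain this, although that mechanism is untested.

I recommend the following revisions.

1. Confirm that both strains were at dauer day 0. Supplying dye from L1 was correct, since dauers do not feed. Keep the time points matched, because droplet size peaks at around 32 hours.

2. Repeat the measurements with the bright spheres included. This is the change most likely to alter his answer.

3. Test their identity in daf-2; glo-4 dauers, which lack gut granules, using the same age, dye and microscope settings. An L4 comparison cannot settle what is labelled in dauers. If the spheres remain, gut granules contribute little. If they disappear, they were probably gut granules, and he should size droplets by fixed staining.

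4. Seek positive evidence for droplets. Fixed BODIPY or Oil Red O should reproduce the live pattern and any size difference between genotypes. CGI-58::GFP should sit at the surface of the red spheres. It is a safer marker than ATGL-1::GFP, which leaves droplets when CGI-58 is absent. The labelled structures should also float with the triglyceride-rich fraction when a lysate is ultracentrifuged.

5. If the checks agree, call the objects "C1-BODIPY-C12-labelled lipid droplets" and specify live day 0 daf-2 dauers fed dye from L1.

Support for this assignment is limited, and the mutant check is qualitative, so he should say that most structures are droplets without attaching a percentage. He would need to validate again before extending the work to older dauers, dauers induced by starvation or pheromone, or another vital dye such as Nile Red.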